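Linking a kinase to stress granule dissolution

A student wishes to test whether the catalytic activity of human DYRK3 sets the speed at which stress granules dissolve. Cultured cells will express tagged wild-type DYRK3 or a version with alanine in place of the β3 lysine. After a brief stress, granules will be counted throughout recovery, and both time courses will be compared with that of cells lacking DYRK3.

The comparison tests catalysis only if the mutant has lost it. It is tempting to assume so, and to regard any resemblance to the knockout as confirmation. A divergent DYRK of Trypanosoma brucei shows why this reasoning is unsafe. Its lysine mutant, expressed alongside the normal gene, impairs signal-induced growth arrest about as much as gene deletion does. Yet the immunoprecipitated mutant has close to half of wild-type activity on a generic substrate, and several almost inactive mutants have no dominant effect. Phenotype is therefore no measure of activity.

It does not follow that DYRK3 behaves this way, and belonging to the DYRK family is not an established risk factor. The following check is appropriate for any kinase.

1. Purify wild type and the lysine mutant in parallel. Carry cells without tagged kinase through the same procedure to provide a mock.
2. Blot the preparations and equalise the enzyme amounts, since excess mutant protein would exaggerate its residual activity.
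3. Use a time course to find the linear range at the ATP concentration chosen for the project's kinase assays.
4. Assay all three samples together, and calculate the remaining fraction as (mutant − mock)/(wild type − mock). This is the decisive comparison, and it requires a wild-type signal well above mock.
5. If the mutant is near mock, keep it and make no others.
6. If it is well above mock, assay a new preparation in a small panel that includes catalytic-aspartate and activation-loop mutants. If all stay high, a contaminating kinase is one possibility, and the purification should be improved.
7. Select a well-expressed mutant with activity near background, regardless of whether it acts dominantly.
8. Confirm that cells expressing it survive the stress, so that death is not scored as altered recovery.

The student should begin with the three-sample assay, and use the lysine mutant for imaging if it passes and the cells remain viable.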